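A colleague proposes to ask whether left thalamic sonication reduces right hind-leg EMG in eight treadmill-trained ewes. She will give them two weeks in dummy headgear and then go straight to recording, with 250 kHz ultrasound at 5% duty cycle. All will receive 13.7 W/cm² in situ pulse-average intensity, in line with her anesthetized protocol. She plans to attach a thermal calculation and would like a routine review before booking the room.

Most people would begin as she does, by keeping the familiar intensity and relying on acclimation and a heating estimate. Those precautions fall short here. Most awake ewes shake their heads or make sudden movements at this setting, even when accustomed to dummy headgear and when predicted heating is negligible.

The plan needs one more stage before recording. Each ewe should receive about ten seconds of the intended pulsing, repeated at progressively lower intensity until she shows no disturbance. My colleague should expect to finish at about a third of her proposed value, near 5 W/cm² in situ, calculated as free-water intensity times 0.256. Simply assigning 5 W/cm² to all eight would not do, because the occasional ewe needs considerably less.

Her question remains answerable. Tolerated doses reduce contralateral gastrocnemius amplitude by roughly 5% in most sheep. She should record both legs in 30-second segments and shuffle the order of on-target, off-target and no-ultrasound sessions. I recommend booking the room once the common intensity is replaced by a tested dose for each animal.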